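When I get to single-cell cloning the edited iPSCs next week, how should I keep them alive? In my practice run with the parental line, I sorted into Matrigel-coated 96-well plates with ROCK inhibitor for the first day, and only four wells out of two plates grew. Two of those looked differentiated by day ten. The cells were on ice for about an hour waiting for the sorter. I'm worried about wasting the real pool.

I'd replace ordinary ROCK inhibitor conditions with CloneR2 or the CEPT cocktail and cut the wait on ice. Four wells from two plates is about 2%, and 20% or better is realistic.

- Use cells at 50 to 70% confluence, pretreated with the supplement for an hour. Dissociate with Accutase just before your slot and aim to sort within 20 minutes.
- Use a 100 micron or larger nozzle, low pressure and a viability dye. Check alignment on a plate lid, since missed wells look like dead cells.
- Coat with laminin-521 at 5 to 10 micrograms per mL, which supports single cells better than Matrigel. Sort into 100 microliters of warm, supplemented StemFlex or mTeSR Plus and spin briefly.
- Leave the plates alone for two days, then feed gently, keeping the supplement for three to four days. Change medium at least every other day afterward, as stressed, underfed colonies tend to differentiate.

Freeze several vials of the edited pool first, so no sort is your only chance. If you can, try one parental plate this week and count colonies at day five to seven.

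As insurance, seed 500 to 1,000 edited cells in a 10 cm dish with the same supplement and pick isolated colonies around day ten. Survival is usually better, although mixed colonies may need subcloning.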